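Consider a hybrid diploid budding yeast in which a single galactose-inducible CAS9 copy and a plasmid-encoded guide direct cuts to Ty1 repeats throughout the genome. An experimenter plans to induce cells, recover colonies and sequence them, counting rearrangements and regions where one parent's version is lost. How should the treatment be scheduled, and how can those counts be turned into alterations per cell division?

Begin with what a count represents. If cells acquire r induced alterations per division for d divisions, on top of a background of b per clone, the mean count is m = b + r × d. Solving for r requires a known d and clones reasonably representative of the treated cells.

Days of induction satisfy neither condition in these hybrids. Only about a thousandth of the cells form colonies on galactose, and most of those have lost CAS9 by recombination or chromosome loss. Cutting probably drives that loss and so lets cells escape, although induction could instead select cells that were already altered and lacked the gene. Under either explanation, the age of a colony does not reveal d, so r cannot be recovered.

Nor does m grow with the time spent on galactose. These survivors average about three alterations, including any recombination that removed CAS9. A few hours of induction gives a similar mean while leaving most cells alive. A brief exposure thus preserves the yield per clone and gives induction a known beginning and end. The procedure follows from this.

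1. Grow cells with the guide, and plate some on glucose without induction. These supply b.
2. Expose the rest to liquid 2% galactose for 2 or 4 hours, then plate on glucose.
3. Pick clones from both groups. Isolating derivatives free of the guide plasmid is a practical way to prepare them for sequencing.
4. Sequence them. With E events in N pulsed clones, m = E/N. With E₀ events in N₀ uninduced clones, b = E₀/N₀.
5. Assume that all induced events arose in one division, so that d = 1 and r ≈ E/N − E₀/N₀.

If Cas9 outlasts the pulse, the true d could exceed one, making the estimate too high. Report r as approximate, and compute it from the pulsed and uninduced clones alone.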